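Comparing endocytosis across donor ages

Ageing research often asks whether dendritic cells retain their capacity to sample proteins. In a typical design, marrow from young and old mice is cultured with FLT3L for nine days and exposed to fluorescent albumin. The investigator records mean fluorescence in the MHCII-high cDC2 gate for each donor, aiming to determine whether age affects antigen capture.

This mean also depends on culture composition. Around half the gated cells can be CD115+ CX3CR1+ DC-lineage precursors, which ingest protein readily but prime T cells inefficiently. A change in their abundance can mimic an age effect on cDC2s. Stain cold for both markers, set fluorescence-minus-one boundaries, and analyse or sort the double-negative cells as cDC2s. Then compare ages separately within the mature CD83+ and immature CD83− fractions. Count precursors for every donor, because their estimated share derives from only one laboratory's C57BL/6 cultures.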